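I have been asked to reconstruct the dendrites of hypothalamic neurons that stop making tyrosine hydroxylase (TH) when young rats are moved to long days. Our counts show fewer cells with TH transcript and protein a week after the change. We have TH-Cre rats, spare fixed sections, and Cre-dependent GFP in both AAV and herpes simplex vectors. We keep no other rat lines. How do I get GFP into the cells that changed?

My instinct is to import a reporter line, since a silent TH gene ought to mean no Cre. But the virus only needs enough Cre protein, which could linger or be supplied by transcription too weak to detect. A TH stain cannot settle that.

So I will stain long-day and control sections from the intended injection age for Cre, paired once with TH protein and once with TH transcript. For each rat, I need the number of Cre-positive, TH-negative cells divided by all Cre-positive cells. If long days raise this fraction while total Cre counts hold steady, my targets are still reachable.

Then I should inject promptly and use the herpes vector, which labels within days, whereas AAV takes weeks to peak. I must keep the green cells that lack TH, since their excess over controls is what I am after. Cre-negative littermates will show me the real leak.

The support for this comes from neonatal mice, and nobody knows how long Cre lasts. If my rats have already lost it, I will inject earlier.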